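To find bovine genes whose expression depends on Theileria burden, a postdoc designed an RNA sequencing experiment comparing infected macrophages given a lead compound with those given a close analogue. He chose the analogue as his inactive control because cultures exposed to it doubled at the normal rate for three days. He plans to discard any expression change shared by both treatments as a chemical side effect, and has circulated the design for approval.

Most people would pick a control from growth curves too, but macrophages can keep doubling for days after a parasite reduction comparable to buparvaquone's. If this analogue causes one, his subtraction will erase the very genes he wants.

Before sequencing, he should stain cultures given each compound, vehicle or buparvaquone with DAPI and anti-H3K18me1. He should then count parasite nuclei per cell in at least 50 cells per condition, in three experiments. The analogue qualifies only if its counts stay within vehicle variation at the planned dose and harvest time.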